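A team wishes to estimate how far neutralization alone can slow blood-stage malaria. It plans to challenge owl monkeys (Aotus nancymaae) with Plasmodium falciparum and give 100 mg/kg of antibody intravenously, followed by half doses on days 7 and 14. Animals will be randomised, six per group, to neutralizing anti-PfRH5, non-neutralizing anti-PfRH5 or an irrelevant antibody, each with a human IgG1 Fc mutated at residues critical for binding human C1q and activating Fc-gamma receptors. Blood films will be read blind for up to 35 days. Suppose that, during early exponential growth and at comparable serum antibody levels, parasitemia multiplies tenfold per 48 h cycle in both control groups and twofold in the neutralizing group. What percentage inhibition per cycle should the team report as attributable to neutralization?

The Fc mutations were chosen to prevent binding to human C1q and Fc-gamma receptors, so one might ask whether they are equally silent in an owl monkey. For residual binding to distort the estimate, it would have to clear a substantial share of antibody-coated parasites each cycle. That is unlikely here. The contact sites are broadly conserved among primates, and PfRH5 is exposed only briefly during invasion, leaving little opportunity for effector attack. More directly, the non-neutralizing antibody has the same Fc, targets the same protein and circulates at a comparable level, yet parasites multiply just as fast as with the irrelevant antibody. There is thus no sign of Fc-mediated killing, and the difference can reasonably be assigned to neutralization.

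Inhibition per cycle is the proportional reduction in the multiplication factor:

Inhibition = 1 − (2 ÷ 10) = 0.80.

**The team should report about 80% inhibition per 48 h cycle attributable to neutralization**, at the antibody concentrations achieved, with a confidence interval derived from the individual animals' growth rates. Early exponential growth is the right window, because acquired immunity and anemia have had little time to affect multiplication.

Each cycle therefore yields one fifth as many parasites as it otherwise would, giving a 25-fold gap after two cycles and a 125-fold gap after three. Parasitemia still doubles each cycle, and holding it steady would require 90% inhibition.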